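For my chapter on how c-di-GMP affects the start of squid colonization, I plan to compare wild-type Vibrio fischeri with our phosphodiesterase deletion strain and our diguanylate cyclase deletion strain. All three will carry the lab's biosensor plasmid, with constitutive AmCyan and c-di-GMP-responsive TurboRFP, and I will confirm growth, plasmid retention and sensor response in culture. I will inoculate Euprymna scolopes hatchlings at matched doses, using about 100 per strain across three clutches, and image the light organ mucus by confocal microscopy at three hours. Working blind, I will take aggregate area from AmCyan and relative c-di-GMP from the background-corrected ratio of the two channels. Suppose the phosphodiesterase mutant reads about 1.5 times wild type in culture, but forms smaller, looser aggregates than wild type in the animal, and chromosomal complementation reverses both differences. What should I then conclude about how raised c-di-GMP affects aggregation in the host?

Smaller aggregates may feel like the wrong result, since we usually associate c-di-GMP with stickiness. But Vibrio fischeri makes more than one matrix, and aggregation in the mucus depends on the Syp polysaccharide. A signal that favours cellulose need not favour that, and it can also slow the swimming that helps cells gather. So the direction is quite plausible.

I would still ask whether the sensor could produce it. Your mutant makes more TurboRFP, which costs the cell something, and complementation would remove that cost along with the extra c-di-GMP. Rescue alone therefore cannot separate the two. Does anything else in the design separate them? The 1.5-fold reading sounds modest, but it comes from culture, as do the growth and retention checks. None tells you how strongly the reporter is induced in mucus, or how much of it an aggregating cell can tolerate. Blinding and large numbers would only measure a sensor effect more precisely. In every comparison you have planned, extra c-di-GMP comes with extra reporter, so the plasmid could be loosening aggregates that would otherwise be normal or even enlarged.

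I would therefore withhold the conclusion. Make a second version of each strain with a plain constitutive label and no sensor, and measure area and compactness in separate hatchlings at the same dose and time. Base the chapter's claims about aggregation on those animals. Then compare the two versions of each strain, starting with the phosphodiesterase mutant, since agreement in wild type cannot vouch for it. Report sensor ratios from the host only for strains whose aggregates look the same with both labels.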